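Seeing soluble fluorescent proteins vanish from unfixed frozen sections, a hasty reader would conclude that processing destroys fluorescence. They probably just leak away. Fused to proteins that cross the membrane several times, they keep glowing through ethanol and xylene, and still outline the neurons.

Spiders stored for years in 95% ethanol are written off just as quickly, yet their RNA can supply thousands of coding sequences, probably because drying slows its breakdown. By different routes, both signals outlast handling that was expected to erase them.

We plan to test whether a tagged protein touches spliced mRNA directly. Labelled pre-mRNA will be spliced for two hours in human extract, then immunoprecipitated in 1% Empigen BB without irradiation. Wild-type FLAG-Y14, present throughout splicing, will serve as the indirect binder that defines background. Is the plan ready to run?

The blank depends on detergent erasing a signal, much as solvents and storage were supposed to. Here, though, survival would spoil a control. Y14 will give a band, and subtracting it could hide real binding or make a good wash look faulty.

Y14 and MAGOH lock eIF4A3 around RNA, and this assembly resists Empigen without crosslinking, while loosely recruited eIF4A3 is removed. The assay therefore reports stable deposition and cannot prove direct contact. Revise it as follows.

1. Define background with a tag-only reaction, and make Y14 the positive control.
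2. Keep 1% Empigen in binding and all washes, with a mild-buffer half for comparison.
3. Describe any resistant candidate as stably associated.
4. To establish contact, UV-crosslink, digest with RNase and look for label on the candidate in an SDS gel.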